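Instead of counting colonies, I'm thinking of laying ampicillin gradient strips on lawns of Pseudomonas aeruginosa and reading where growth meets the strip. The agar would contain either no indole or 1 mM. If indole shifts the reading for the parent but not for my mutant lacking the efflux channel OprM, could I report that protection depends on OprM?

You could not yet, because the strip varies ampicillin while indole stays at one dose. In colony counts on ampicillin agar, P. aeruginosa oprM mutants lack protection at one indole concentration but show it at another. Your strips could miss that too.

Spot dilutions of both strains at 0, 0.25, 1 and 2 mM indole, with and without ampicillin doses that inhibit them similarly. At 24 hours, divide antibiotic counts by antibiotic-free counts. If any dose reproducibly lifts the mutant's fraction above its indole-free value, report that OprM is not strictly required.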